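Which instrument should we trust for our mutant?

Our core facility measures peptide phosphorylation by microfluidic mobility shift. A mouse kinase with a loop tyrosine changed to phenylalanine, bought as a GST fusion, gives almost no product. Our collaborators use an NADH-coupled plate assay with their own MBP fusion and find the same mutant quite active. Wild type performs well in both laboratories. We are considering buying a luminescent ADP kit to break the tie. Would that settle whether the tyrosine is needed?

Best answer: Probably not, because your laboratories differ in the protein as well as the instrument. Both readings could be accurate. A fusion partner can change a mutant's apparent activity drastically while leaving wild type functional, and a third detector would simply describe whichever construct you put into it.

Swap proteins first. If the result travels with the protein, make wild type, mutant and an inactive control with each tag in one laboratory, using identical kinase boundaries. This matters because the evidence for tag effects is slim, and vector or purification differences could also be responsible. Include portions with the tag cleaved and removed, although these may retain their earlier folding state.

Run everything on one instrument at equal molarity, take initial rates, and measure autophosphorylation alongside. For each format, divide the mutant's rate above the inactive control by wild type's rate above that control.

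The tyrosine is required in vitro only if all those ratios approach zero. If the split persists beyond batch variation, report that the outcome depends on the construct, and investigate aggregation, stability and loop phosphorylation.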